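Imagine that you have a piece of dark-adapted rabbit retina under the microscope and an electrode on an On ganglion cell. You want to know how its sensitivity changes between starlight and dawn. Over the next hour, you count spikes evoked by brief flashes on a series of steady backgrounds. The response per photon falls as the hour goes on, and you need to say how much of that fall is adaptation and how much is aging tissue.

You need a condition that gives the same answer whenever the cell is unchanged. Darkness sounds ideal, but in primate On parasol cells it fails that requirement. Their circuitry suppresses small signals in the dark, leaving gain nonlinear and a little below maximum. After light, even with trivial bleaching, the suppression seems to relax. A fading cell can then look as good as new.

So take your dark data first, at several flash strengths, and let those alone define dark gain. Next, switch on a dim reference background and deliver a fixed flash. Come back to it after each test level, let gain settle, and divide the spikes above baseline by flash strength. A sustained change beyond trial-to-trial uncertainty marks data to exclude.

How dim should it be? About 0.05 isomerizations per rod per second is the working choice in macaque, based on limited evidence. For rabbit, find your own level where responses are proportional and repeatable. Trust repeated darkness only after showing that exposure leaves dark gain unchanged while the reference holds steady.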